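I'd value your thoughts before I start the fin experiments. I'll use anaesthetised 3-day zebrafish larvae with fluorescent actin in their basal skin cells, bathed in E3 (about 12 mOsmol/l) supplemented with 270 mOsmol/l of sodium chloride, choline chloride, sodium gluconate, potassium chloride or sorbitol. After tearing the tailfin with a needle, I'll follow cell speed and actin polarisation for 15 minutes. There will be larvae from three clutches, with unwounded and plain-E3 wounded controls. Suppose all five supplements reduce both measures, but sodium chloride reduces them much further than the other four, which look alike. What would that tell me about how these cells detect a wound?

It would suggest that the cells use two cues, a fall in osmolarity and something that depends specifically on sodium chloride. Sorbitol adds no ions, so the suppression shared by all five points to osmolarity. Could the extra effect just be ionic strength? No, because the other salts roughly match that and still behave like sorbitol. Sodium alone won't explain it either, given sodium gluconate, and nor will chloride, given the choline and potassium salts. So the two ions seem to be needed together. That would fit sodium and chloride transport across the skin setting up a wound current, although you haven't measured an electrical signal, so that mechanism remains a hypothesis.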